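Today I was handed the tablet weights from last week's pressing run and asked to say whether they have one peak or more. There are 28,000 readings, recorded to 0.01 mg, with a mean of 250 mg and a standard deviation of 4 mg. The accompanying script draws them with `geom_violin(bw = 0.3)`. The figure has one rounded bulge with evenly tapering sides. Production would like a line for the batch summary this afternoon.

The bandwidth is fixed at 0.3 mg, under a tenth of the spread. I would distrust a lone bulge from default `vioplot`, whose smoothing can join neighbouring peaks even in samples this big. Here the kernel is too narrow for that to matter. Equal Gaussian groups stay distinct beyond a separation of 2√(σ² + h²), and with σ of a few milligrams, h = 0.3 barely moves that limit. I can take the figure at face value. I'll write "no evidence of multimodality in tablet weight" and note the function and bandwidth.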